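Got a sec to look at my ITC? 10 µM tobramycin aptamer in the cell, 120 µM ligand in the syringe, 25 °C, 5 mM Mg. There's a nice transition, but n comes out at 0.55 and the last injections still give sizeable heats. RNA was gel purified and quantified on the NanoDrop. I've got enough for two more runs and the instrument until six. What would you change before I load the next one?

I'd refold the RNA, match the buffers and run a ligand-into-buffer blank before using more sample. The low n most likely means only about half your nominal RNA can bind, while the late heats are probably a separate problem.

Start the blank now with identical settings. If its heats resemble your last injections, they come from dilution or buffer mismatch and can be subtracted. Check the tobramycin solution's pH, because both free base and sulfate can shift it. If the blank is small, suspect weak secondary binding, which is common with aminoglycosides and usually gives a slowly declining tail. For that, bring monovalent salt to about 150 mM in both solutions, accepting some loss of affinity.

Meanwhile, heat the RNA at 1 to 2 µM without magnesium at 95 °C for two minutes and put it on ice, since dilute snap cooling favors hairpins over dimers. Add magnesium to 5 mM and allow 20 minutes at room temperature. Exchange it into fresh buffer three times in a rinsed 3 kDa spin filter, which also removes gel contaminants, and make the ligand in that same buffer. Allow about 90 minutes for the exchange.

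Remeasure A260 using the sequence's extinction coefficient, since absorbing contaminants can inflate the concentration and lower n. Check the ligand arithmetic too, although overlooking sulfate would push n up rather than down.

Keep 10 µM, 120 µM and 25 °C so the runs are comparable. On a 200 µL cell, use a discarded 0.4 µL injection followed by 18 of 2 µL, 180 seconds apart. Refit the first run with a floating offset while you wait, as a wrong baseline can distort n.

If n approaches one, use the last sample as a replicate. If it stays near 0.55, save that sample and check a little on a native gel for dimers. A clean transition still gives usable Kd and enthalpy, provided the ligand concentration is right.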